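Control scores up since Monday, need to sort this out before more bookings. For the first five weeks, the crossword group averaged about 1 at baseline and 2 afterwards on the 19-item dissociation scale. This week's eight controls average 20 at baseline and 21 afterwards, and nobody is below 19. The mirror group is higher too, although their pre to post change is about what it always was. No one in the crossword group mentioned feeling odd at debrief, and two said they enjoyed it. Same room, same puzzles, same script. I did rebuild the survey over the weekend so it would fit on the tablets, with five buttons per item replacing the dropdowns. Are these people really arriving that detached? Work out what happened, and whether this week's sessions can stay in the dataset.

Almost certainly the rebuilt survey is scoring each item 1 to 5 instead of 0 to 4. Across 19 items, that adds exactly 19 points, turning your usual 1 and 2 into 20 and 21. It also explains why nobody scores below 19 and why the mirror group's change is the same. These people are no more detached than before, and the sessions can stay once you have confirmed and corrected the coding.

1. Submit a test response on a tablet with the lowest option for every item. A total of 19 confirms the problem. The highest options should give 95 instead of 76.
2. Compare the old and new surveys for wording, labels, option order and missing items. Enter one mixed set of answers in both and check that every item differs by exactly one. Do this for both the baseline and post-activity forms.
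3. Save an untouched export, then subtract one from each answered item in every session since the rebuild, in both groups. Recalculate totals and subscales. Subtracting 19 from the total only works for complete responses.
4. Set the button values to 0 to 4, require a response or record skips as missing, and make sure nothing is preselected. Repeat the test, expecting 0 and 76.
5. Export again and inspect this week's records. Some platforms apply new coding to existing responses, so you could otherwise correct them twice.

If the lowest options already export as zeros, look at the total formula or your analysis script for the added point per item. If labels or items were changed too, recover what you can from the response text and flag anything that cannot be matched.

Record the date and the correction, and add a survey version column. The switch to buttons is unlikely to matter much, but you can rerun the main analysis without this week to show that. Bookings can go ahead as soon as the test responses score correctly.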